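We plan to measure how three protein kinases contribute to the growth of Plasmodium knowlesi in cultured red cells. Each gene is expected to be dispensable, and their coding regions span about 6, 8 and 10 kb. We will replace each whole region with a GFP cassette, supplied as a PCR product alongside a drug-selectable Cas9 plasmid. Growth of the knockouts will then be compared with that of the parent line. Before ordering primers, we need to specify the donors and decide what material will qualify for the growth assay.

Each knockout will start with one guide near the middle of the gene and a donor with 800 bp homology arms. The arms will thus lie about 3, 4 or 5 kb from the cut.

In P. knowlesi, the edited share of parasites surviving selection declines gradually over such distances, and longer arms restore much of what is lost. The 400 bp arms that serve well beside a cut give a low, erratic yield at 5 kb. With 800 bp arms at that distance, roughly half of the survivors are edited. This pattern is known from one guide at one dispensable locus, so we will measure the yield for each kinase.

Why should a cut so far away work? Plasmodium lacks canonical end joining, so cut parasites generally repair from the donor or die, and even rare repair might account for many survivors. It is also possible that repair itself reaches a long way. Our design would be the same under either explanation.

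For each gene, we will proceed as follows.

1. Amplify the GFP donor with 800 bp of sequence from immediately outside each deletion boundary.
2. Transfect it with the Cas9 plasmid carrying the central guide, and select for that plasmid.
3. Wait for the culture to recover before counting the GFP-positive fraction, since unintegrated donor can give an early signal.
4. Replace any guide that fails outright, because longer arms cannot make up for a missing cut.
5. Clone by limiting dilution.
6. Test each clone by PCR for both integration junctions and for loss of the original kinase sequence.

A junction band from the bulk culture will not qualify a line. It does not measure the edited fraction, and the remaining unedited parasites could hide a growth defect. Only clones that carry the cassette and lack the kinase sequence will enter the growth comparison.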